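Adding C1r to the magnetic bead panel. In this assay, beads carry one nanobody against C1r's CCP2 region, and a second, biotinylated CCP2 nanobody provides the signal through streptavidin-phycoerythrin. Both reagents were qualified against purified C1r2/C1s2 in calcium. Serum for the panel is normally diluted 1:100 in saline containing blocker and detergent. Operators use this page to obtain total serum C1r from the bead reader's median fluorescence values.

The qualification material lacked C1q, whereas serum C1r arrives inside complete C1, where these epitopes are probably obstructed on beads just as on plates.

1. Give C1r separate wells with calcium-free diluent containing 5 mM EDTA. Chelation disassembles C1, which the panel's usual dilution may fail to do.
2. Prepare both serum and standards in that diluent so that binding conditions match.
3. Compare each against an untreated portion, since this remedy is unvalidated on beads. Look for fluorescence to rise in serum alone.
4. Keep EDTA out of intact-C1 assays, because it destroys their target.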